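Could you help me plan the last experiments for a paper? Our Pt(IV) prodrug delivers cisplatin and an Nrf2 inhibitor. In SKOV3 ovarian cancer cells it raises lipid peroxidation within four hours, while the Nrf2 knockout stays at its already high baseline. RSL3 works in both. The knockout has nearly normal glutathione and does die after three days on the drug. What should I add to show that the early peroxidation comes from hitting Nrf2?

A response to a Pt(IV) prodrug reflects both how much gets reduced and what the released payloads do, and deleting Nrf2 can change both. Your baseline and RSL3 results leave that ambiguity intact. So does normal glutathione, since reduction in cells can rely on protein cysteines. The late death could even reflect slow activation.

Make exposure your priority. Harvest each genotype at 4, 24 and 48 hours and split the pellets. Send half for total platinum and half for LC-MS of remaining prodrug and released inhibitor. If the knockout accumulates the drug normally but releases less, activation is impaired. If it keeps pace on both, your Nrf2 interpretation is supported.

Alongside, repeat the peroxidation assay with dose-matched cisplatin, inhibitor and the two together. Cisplatin sidesteps reduction, so a knockout response to it would point toward a problem getting active drug from your compound.

Different groups get different answers on Pt(IV) activation, so let those pellets show whether the concern applies to you. Meanwhile, write only that the knockout lacks the early response.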